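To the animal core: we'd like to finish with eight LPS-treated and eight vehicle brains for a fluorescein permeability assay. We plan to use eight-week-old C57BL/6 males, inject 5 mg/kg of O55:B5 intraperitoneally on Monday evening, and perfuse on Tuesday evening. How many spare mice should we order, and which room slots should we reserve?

Both answers depend on your challenge, because the treatment that creates your signal can also remove animals from the study. Such losses aren't random, so spares restore the count without removing the bias. Your dose can kill, leaving eight survivors that may understate the response, while a single 3 mg/kg may give too little leak to detect.

We suggest a smaller dose given twice, which can provide consistent leak with negligible losses when no single dose does. Reserve Monday and Tuesday, an hour after lights-off, for 2 mg/kg each night. Book the same hour on Wednesday for fluorescein, with perfusion 45 minutes later.

The advantage is unexplained and isn't seen uniformly across laboratories, so put your spares into a preliminary run, perhaps four treated and four vehicle mice. Confirm survival and separation there, then use those results to size the main order.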